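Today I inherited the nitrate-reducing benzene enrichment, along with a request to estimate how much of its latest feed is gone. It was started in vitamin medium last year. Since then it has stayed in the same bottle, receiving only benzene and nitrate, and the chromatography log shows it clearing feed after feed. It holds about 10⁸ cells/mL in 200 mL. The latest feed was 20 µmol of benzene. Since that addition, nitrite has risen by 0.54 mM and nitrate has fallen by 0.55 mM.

My first question is whether anything besides benzene could account for this nitrite. That is a real concern just after a heavy dilution into fresh medium, when other community members can grow, apparently on vitamins, and reduce nitrate before the degraders get going. This bottle has had no fresh medium since last year. It is dense, it is already degrading benzene, and any early growth on additives ended many feeds ago. I can use the normal stoichiometry.

First, I take only the change since the latest feed, because any nitrite already present belongs to earlier feeds. That change is 0.54 mM.

Second, I check that nitrate reduction is stopping at nitrite. A gain of 0.54 mM against a loss of 0.55 mM is effectively one-for-one, so very little has been reduced further.

Third, I convert to an amount per bottle, which saves me from working out how benzene divides between liquid and headspace. Multiplying 0.54 mmol/L by 0.200 L gives 108 µmol of nitrite.

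Fourth, I apply the yield. Complete oxidation of benzene releases 30 electrons, and reducing nitrate to nitrite takes two, so there are 15 nitrite per benzene. Dividing 108 by 15 gives 7.2 µmol. Allowing for biomass lowers the yield to about 10, which gives 10.8 µmol.

Fifth, I compare these amounts with the 20 µmol supplied. Between about 35% and 55% has been consumed, leaving roughly 9–13 µmol. I will give the whole range, since I do not know how much carbon this culture is putting into new cells.

My reply will say that about 7–11 µmol of the latest feed is gone, as estimated from nitrite production with matching nitrate loss. This question needs no extra bottles or controls, and I will keep the culture on its existing monitoring schedule.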